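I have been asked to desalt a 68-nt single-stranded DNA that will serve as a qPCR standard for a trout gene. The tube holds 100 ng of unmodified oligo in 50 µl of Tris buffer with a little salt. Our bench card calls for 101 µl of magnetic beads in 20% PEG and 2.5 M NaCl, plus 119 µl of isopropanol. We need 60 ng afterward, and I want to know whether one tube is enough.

Budgeting for a severalfold loss would waste oligo here. The card gives 7.5% PEG and 44% isopropanol, where heavy losses affect strands shorter than about 40 nt, which mostly stay in the supernatant. Mine is 68 nt, long enough to bind almost completely, so extra isopropanol would gain me nothing. One tube should comfortably supply 60 ng, even with ordinary handling losses. I will follow the card as written and read the eluate on the fluorometer before making the dilutions.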